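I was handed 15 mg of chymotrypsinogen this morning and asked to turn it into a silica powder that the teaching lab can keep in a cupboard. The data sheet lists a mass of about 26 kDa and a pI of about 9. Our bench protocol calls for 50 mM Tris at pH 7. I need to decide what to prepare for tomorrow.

Does the buffer suit this protein? Tris can leave the filter practically empty when a protein is acidic or near neutral, and then I would reach for glycine at pH 7.4. With a pI around 9, mine is positively charged at pH 7 and should attract silica well. I will keep Tris.

I will add prehydrolysed tetraethyl orthosilicate at 1:50 to protein at 1 mg/mL and allow an hour. Once the routine 1 mL check shows little protein in the supernatant and wash, I can react, filter and dry the rest.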